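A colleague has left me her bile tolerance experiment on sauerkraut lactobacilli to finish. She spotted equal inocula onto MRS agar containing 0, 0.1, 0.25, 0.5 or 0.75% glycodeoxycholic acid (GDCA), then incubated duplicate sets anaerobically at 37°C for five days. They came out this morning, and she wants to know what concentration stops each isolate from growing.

Seeing GDCA at 0.1% makes me check the medium. In liquid Gifu anaerobic medium, that amount can gradually set the culture and prevent repeated OD600 sampling. The observation is not well established, but for a six-hour broth assay I would use 0.05% and check that the tubes kept flowing. Taurodeoxycholic acid could remain at 0.1% despite its shared core, along with glycocholic and taurocholic acids.

Her experiment is on agar, though. It is meant to be solid, and nobody has to draw samples from it. I have no reason to lower the concentrations or repeat the work.

I will confirm that each isolate grew on the bile-free plates, then record the lowest concentration without visible growth as its minimum inhibitory concentration. I will check that the duplicates agree and take care to distinguish colonies from any white precipitate. An isolate that grows throughout gets reported as greater than 0.75%, and one inhibited on every GDCA plate as 0.1% or less. Then I can send her the table.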